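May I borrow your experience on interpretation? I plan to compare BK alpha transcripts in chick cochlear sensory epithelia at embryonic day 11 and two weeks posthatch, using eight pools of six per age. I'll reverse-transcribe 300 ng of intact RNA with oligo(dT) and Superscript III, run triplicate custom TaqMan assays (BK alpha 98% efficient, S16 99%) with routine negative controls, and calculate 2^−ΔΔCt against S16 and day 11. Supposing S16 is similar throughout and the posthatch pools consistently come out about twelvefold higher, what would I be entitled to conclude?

Let's start with what 2^−ΔΔCt assumes. It suits comparable RNA samples, assays that nearly double each cycle, and a reference that holds still. We should check whether embryonic and posthatch epithelia meet those conditions.

Could efficiency distort the answer? Twelvefold corresponds to about 3.6 cycles, and using 1.98 instead of 2 gives roughly 11.6-fold. Since S16 barely moves, its efficiency contributes almost nothing. Reverse transcription can vary with input, but we load the same 300 ng of intact RNA, well within the enzyme's capacity. Oligo(dT) may copy a long BK message less completely than short S16, but that handicap largely cancels between ages. We would need a severalfold, age-dependent, BK-specific difference in copying to change the story, and nothing here suggests one.

Does the reference hold in developing tissue? Ribosomal protein transcripts can fall as growth slows, which would inflate our ratio. However, S16 is similar at equal RNA input, so a falling denominator cannot explain the rise. RNA content and cell proportions may still change with age, which limits what we can say per hair cell.

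We can conclude that BK alpha transcripts detected by this assay are about twelvefold more abundant, relative to S16 and effectively per unit of total RNA, in the sensory epithelium two weeks posthatch than at embryonic day 11. That is a real developmental increase in steady-state message. These two ages do not tell us when it happens, or whether protein and current rise in proportion.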